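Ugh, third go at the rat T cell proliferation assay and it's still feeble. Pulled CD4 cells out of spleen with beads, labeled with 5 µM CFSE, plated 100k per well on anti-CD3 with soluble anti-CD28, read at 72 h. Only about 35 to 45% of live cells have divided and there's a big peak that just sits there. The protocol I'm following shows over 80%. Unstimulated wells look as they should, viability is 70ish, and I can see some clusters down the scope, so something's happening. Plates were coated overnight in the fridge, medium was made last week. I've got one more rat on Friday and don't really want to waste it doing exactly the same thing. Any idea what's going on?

If those were anti-CD4 beads, first check whether the undivided peak is T cells at all. Rat spleen is rich in marginal zone B cells, and most carry CD4, as do monocytes. The beads probably bring both along, and neither will divide to anti-CD3. Stain the bead fraction and the harvested cells for CD3 and CD45RA (OX-33), and score division within CD3-positive cells, since a CD4 gate won't exclude the contaminants. Use negative selection on Friday if you have it, or deplete with OX-33 before the CD4 beads.

If the undivided cells are T cells, my best bet is weak anti-CD3 stimulation. Check that you have a stimulatory anti-rat clone, such as G4.18 (or R73 against the TCR), and coat at 5 to 10 µg/mL in protein-free PBS on flat-bottomed, high-binding plates. Overnight in the fridge is fine. Don't let the wells dry, use anti-CD28 (JJ319) at 1 to 2 µg/mL, and briefly spin the cells onto the coating.

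Next I'd suspect the CFSE, because 5 µM can impair proliferation, particularly in protein-free buffer. Try 1 to 2 µM for five minutes, then quench with serum and wash twice. Week-old medium is fine, but make sure it contains 50 µM 2-mercaptoethanol, added fresh.

On Friday, make the one spleen answer all this. Compare coating at 1, 5 and 10 µg/mL with both your usual and the lower CFSE dose, in duplicate. Add wells with 200,000 cells, wells with IL-2 at about 50 U/mL, and labelled whole splenocytes with Con A at 2.5 µg/mL as a positive control. Keep your unstimulated wells, and plate enough to read at both 72 and 96 hours, as your cells may simply be a day behind.

If the T cells divide well and the stationary peak is mostly CD45RA-positive and CD3-negative, the problem was purity. Also stain spare wells for CD25 at 24 hours. If many T cells are negative, the stimulus is the problem. If nearly all are positive but few go on to divide, look to CFSE, medium or IL-2. If even Con A is poor at low CFSE, change the serum lot. Should only Con A work, replace the anti-CD3, or use Con A with accessory cells if your question allows.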